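A cleavage assay is meant to reveal whether a drug still traps a topoisomerase enzyme on broken DNA. The dose giving half-maximal breakage, however, is defined by each variant's own maximum. A resistant variant that barely breaks DNA can therefore have a normal midpoint and be called sensitive. In general, a scale built separately for each subject conceals changes in its own endpoints.

**Worked case**

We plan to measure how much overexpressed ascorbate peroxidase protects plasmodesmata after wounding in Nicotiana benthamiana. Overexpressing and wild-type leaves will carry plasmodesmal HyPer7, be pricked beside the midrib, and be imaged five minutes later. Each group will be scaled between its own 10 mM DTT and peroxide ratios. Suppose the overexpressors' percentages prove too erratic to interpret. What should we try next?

As with the enzyme variants, each group has a private scale, which the modification under test may distort. The wounded ratio corresponds to breakage, and the two calibration readings to the plateau. Unlike the plateau, both ends are at risk. A raised floor exaggerates protection, while a narrowed span magnifies noise, so extra replicates would only refine a wrong number.

Both ends can indeed move. DTT can oxidise HyPer7 in peroxidase-overexpressing tissue, probably because reductive stress provokes peroxide, and the enzyme also suppresses the response to added peroxide.

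Compare DTT with mock in each group at three minutes, and discard it wherever the ratio doesn't fall. Take the floor from unwounded leaves with plasmodesmata-targeted peroxidase alone, after confirming that they read below enzyme-free controls. Take the ceiling from 10 mM peroxide in leaves without added enzyme. If no floor can be validated and the groups' maxima differ, report all ratios relative to wild-type mock.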